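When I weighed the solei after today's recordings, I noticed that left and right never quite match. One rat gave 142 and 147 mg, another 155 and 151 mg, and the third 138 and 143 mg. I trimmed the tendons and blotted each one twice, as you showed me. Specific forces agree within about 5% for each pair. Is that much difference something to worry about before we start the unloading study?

No, that is normal. Your pairs differ by 4 to 5 mg, or about 3%, which is what natural asymmetry and small differences in trimming and blotting produce. The heavier side also varies, and specific forces within 5% are good agreement. One to two weeks of unloading typically reduces soleus mass by roughly 30 to 50%, far more than this.

Go ahead with the study, keeping a few things consistent:

1. Have the same person trim at the same landmarks and weigh straight after blotting, ideally blind to group.
2. Keep bath time similar, since incubated muscles can take up water.
3. Record body mass and tibia length. Unloaded rats often weigh less than controls, so normalizing only to body mass can understate atrophy.
4. If both legs get the same treatment, average them and count each rat once.

On collection days, keep the unloaded rats off their hindlimbs until they are anesthetized, because reloading can injure an atrophied soleus.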